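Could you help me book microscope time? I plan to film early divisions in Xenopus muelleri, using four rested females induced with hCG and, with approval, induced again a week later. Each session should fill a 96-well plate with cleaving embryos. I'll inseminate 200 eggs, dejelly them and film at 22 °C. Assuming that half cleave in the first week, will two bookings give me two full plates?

They may not, because your timetable treats a second collection from the same animals as a copy of the first. When a living supplier is called on again soon, the amount supplied and the fraction that performs have to be forecast separately. Plenty of material can arrive with less of it working, and you only learn that after committing it.

Your commitment is 200 eggs, with almost no margin. If cleavage slipped from a half to a third, you would have some 65 embryos for 96 wells, however large the clutches looked, and would need another booking.

I raise this because rested Xenopus laevis females, re-induced at seven days, lay about as many eggs as the first time, while their cleavage is best budgeted at two-thirds of the earlier figure. Nobody knows why, and the evidence for the fall is thinner than that for the yield. I can't tell you that muelleri does either.

Keep both bookings, but inseminate at least 300 eggs for the second, in separate dishes for each female. Score cleavage before loading, and leave enough slack to fertilise another batch. To find out whether later bookings need this margin, record egg numbers and cleavage for several cycles, with rested females sharing the same sperm each day, and substitute your own ratio for the two-thirds.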